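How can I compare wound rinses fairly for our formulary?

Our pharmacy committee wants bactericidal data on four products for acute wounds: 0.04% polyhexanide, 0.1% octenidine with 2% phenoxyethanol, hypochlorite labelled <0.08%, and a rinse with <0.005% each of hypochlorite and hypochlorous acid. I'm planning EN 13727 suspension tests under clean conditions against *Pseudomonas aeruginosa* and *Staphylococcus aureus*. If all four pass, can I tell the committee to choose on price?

No, because a clean-load pass doesn't show that your two chlorine products work in exudate. The <0.005% rinse kills strongly under clean conditions but is inactive in acute exudate at the same tenfold dilution. The <0.08% rinse does kill there, but expect the clean figure to be around 3–5 log10 too generous. Dirty conditions won't rescue the comparison. That albumin and erythrocyte mixture looks like exudate in total protein, yet it penalizes the <0.08% rinse too heavily.

The standard loads are adequate for your polyhexanide and octenidine products. For the chlorine pair, do this:

1. Dissolve 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, set the pH to 7.2 and sterilize. Follow those amounts rather than a BCA assay, which badly underestimates peptone.
2. Use this broth in place of standard diluent to suspend the bacteria. This is the essential change.
3. Add one volume of suspension to one volume of 3 g/L bovine serum albumin, omitting erythrocytes. Let it stand at room temperature for two minutes.
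4. Add eight volumes of product, so that the mixture contains 2 g/L peptone and 0.3 g/L albumin.
5. Stop the reaction in samples with neutralizer at 1, 5 and 15 minutes, and count what survives.

You may be asked whether this is guaranteed to give the right answer. For these two rinses and your two species, you can count on it to reproduce the weaker rinse's failure and to come much nearer, on average, to the stronger rinse's killing in diluted acute exudate. That assurance doesn't carry over to chronic wounds. Against prediluted chronic exudate, it understates the stronger rinse's killing of *S. aureus* and does no better than the clean load.

Head your table "acute wounds", list the load beside each product, and have the committee judge the chlorine rinses on their peptone results before it looks at price.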